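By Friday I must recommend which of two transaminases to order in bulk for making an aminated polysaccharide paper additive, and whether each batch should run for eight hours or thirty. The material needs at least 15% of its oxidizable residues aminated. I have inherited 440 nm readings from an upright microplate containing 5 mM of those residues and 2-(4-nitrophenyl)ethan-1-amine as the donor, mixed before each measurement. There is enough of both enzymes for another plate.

The order depends on whether and when each enzyme reaches 0.75 mM product. The inherited numbers cannot settle that, because this donor generates a red precipitate whose opaque suspension is only semi-quantitative.

I will rerun under clear adhesive PCR film, take a baseline, and shake the plate inverted at 37 °C and 600 rpm so the solid forms a transparent layer on the seal. For every reading I will flip it upright, average nine spots per well at 440 nm, and flip it back. The film stays put, since resealing would discard signal and could make me reject a suitable enzyme.

Pyruvate standards of 0.1–1.0 mM, treated alike for about 24 hours to completion, give my line. Product is (blank-corrected absorbance − intercept) / slope, and my threshold falls within range. Afterward I will read the rinsed film and liquid separately to check for gel-trapped color.

The faster enzyme may quit early, so I will choose from the full curves. Validation on polymers is slight, so I want the product analyzed directly before we buy.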